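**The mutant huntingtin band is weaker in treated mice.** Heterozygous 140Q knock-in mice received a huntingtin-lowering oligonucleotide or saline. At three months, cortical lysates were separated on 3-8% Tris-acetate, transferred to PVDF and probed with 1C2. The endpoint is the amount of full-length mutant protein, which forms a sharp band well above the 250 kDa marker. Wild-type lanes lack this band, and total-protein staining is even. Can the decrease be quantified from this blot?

Yes, proceed with ordinary densitometry. This antibody and membrane become a concern when the target is exon 1-sized huntingtin at endogenous levels, which 1C2 can miss and PVDF can lose. That job calls for mEM48, nitrocellulose and a repeat-matched exon 1 control, because a 140Q fragment runs near 50 kDa on Tris-glycine gradients but can approach 100 kDa on Tris-acetate. Experience with those losses varies, so anyone measuring the fragment should check locally.

Your endpoint is the full-length protein, which your reagents already detect specifically. There is no reason to change them.

1. Use a dilution series of saline-group lysate to confirm that the signals lie in the linear range.
2. Check that transfer is even across the top of the membrane.
3. Subtract local background and divide each band's intensity by its lane's total-protein signal.
4. Express each value relative to the saline mean on that blot, treating each mouse as one replicate.

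Report the result as the reduction in full-length mutant huntingtin.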